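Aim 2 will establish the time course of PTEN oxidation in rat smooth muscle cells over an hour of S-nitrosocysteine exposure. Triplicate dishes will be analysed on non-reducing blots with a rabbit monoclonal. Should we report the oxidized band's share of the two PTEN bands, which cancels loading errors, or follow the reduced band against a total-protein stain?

Reviewer's comment: The treatment changes the very thing your probe must recognise. When the induced form labels badly, identical staining undercounts the treated group. Thus the membrane dye DiI can miss thin tubules induced by an overexpressed protein, probably because it enters some membranes less readily.

Here oxidized PTEN corresponds to the tubules, and you could mistake a strong response for a slight one.

Take the second option. S-nitrosocysteine can yield PTEN that a widely used monoclonal barely sees, probably through epitope masking, so the two-band ratio reads low. Report the percentage fall in the normalized reduced band from untreated cells. At each time, incubate portions of lysate with vehicle, 20 mM ascorbate or 20 mM DTT for 30 minutes at 25°C, protected from light. Recovery with DTT alone would support a disulfide, whereas a DTT signal that declines over the hour would suggest protein loss, irreversible oxidation or incomplete reduction.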